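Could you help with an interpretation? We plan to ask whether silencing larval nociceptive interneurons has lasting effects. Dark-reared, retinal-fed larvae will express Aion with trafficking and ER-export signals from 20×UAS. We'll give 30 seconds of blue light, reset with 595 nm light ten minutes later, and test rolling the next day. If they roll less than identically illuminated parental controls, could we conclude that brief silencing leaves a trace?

Most people would suspect channels left open, but your reset and overnight wait take care of that.

I'm more concerned that a tool built for efficient delivery is also being supplied in abundance. Better delivery lowers the amount needed, and an excess can disturb cells before the tool is ever switched on. Your larvae carry that load throughout, while the parental controls don't, so they could roll less without any silencing. You would be crediting a standing defect to ten minutes of inhibition.

In these interneurons, trafficking-enhanced Aion impairs baseline nociception when expressed from 20×UAS, for unknown reasons, whereas 5×UAS is enough to silence. Start with 5×UAS, such as pUAST-attB at attP2. Confirm that dark-reared, retinal-fed larvae roll like parental and no-retinal controls before any activating light. Then run the overnight experiment, and claim a lasting effect only if treated larvae roll less than unilluminated siblings of the same genotype.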